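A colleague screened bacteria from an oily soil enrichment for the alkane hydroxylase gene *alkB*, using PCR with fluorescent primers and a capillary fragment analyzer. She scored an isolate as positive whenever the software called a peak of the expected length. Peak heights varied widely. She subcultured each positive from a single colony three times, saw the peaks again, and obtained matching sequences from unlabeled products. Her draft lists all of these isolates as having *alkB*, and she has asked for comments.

The draft shows that *alkB* template was in the tubes, but carriage remains untested. A capillary peak is an endpoint PCR result, just as a gel band is. Template thousands of times below carrier levels can produce one, persist through repeated subculture, and yield the correct sequence.

She should return to early purified cultures and measure *alkB* against a single-copy chromosomal gene by replicate qPCR, using equal inputs, melting curves, a noncarrier, and an extraction blank. As she has no verified carrier, she should run quantified standards for both assays and divide target copies by reference copies.

A ratio of roughly one or more supports her claim. A ratio around 0.001 or less belongs in the table as a trace signal. Intermediate ratios call for testing several colonies, and measurements across about five passages will show stability.

Those boundaries have not been validated, so representative and doubtful isolates need genome sequences showing *alkB* with recognizable flanks at about chromosomal depth or above. She should search unassembled reads too. With few positives, genome sequencing alone would do.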